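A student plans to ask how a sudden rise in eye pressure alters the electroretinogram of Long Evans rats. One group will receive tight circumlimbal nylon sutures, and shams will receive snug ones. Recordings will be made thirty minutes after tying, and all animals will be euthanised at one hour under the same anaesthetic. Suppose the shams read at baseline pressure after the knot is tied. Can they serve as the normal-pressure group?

**1. When does a normal reading at surgery give false reassurance about a sham?**

It does so when the animal goes on wearing the suture for weeks. In Long Evans rats, about half of eyes with a snug retained loop develop sustained hypertension within three to five weeks. The resulting loss of ganglion cells and acuity reduces the contrast with the experimental group.

**2. Which detail decides whether that applies here?**

The experiment ends one hour after tying. The delayed rise might reflect slow tightening of the loop or scarring around its buried passes, but neither has time to develop within a single anaesthetic session. The pressure measured after tying describes the sham eyes during the period in which their responses are recorded.

**3. How should the student proceed?**

She should use the snug shams as planned. They match the experimental animals for anaesthesia, handling and suture placement, and their pressure is normal. She can record at thirty minutes and compare electroretinogram amplitudes between the two groups in the usual way.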